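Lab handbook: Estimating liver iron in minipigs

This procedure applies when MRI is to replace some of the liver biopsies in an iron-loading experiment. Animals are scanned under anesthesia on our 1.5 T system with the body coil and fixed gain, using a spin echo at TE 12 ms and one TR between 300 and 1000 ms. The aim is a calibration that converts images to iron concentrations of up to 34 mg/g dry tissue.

Calibrate on mean liver signal, without dividing by muscle.

1. Average a 10 × 10 mm region of uniform liver, because vessels and artifacts distort the reading.
2. Fit ln(biopsy iron) = a + b × liver signal. The customary liver/muscle ratio fits minipig biopsies less well under these conditions on at least one 1.5 T scanner, especially at TR 300 ms.
3. Scan a phantom each session, because the calibration depends on scanner, coil and gain.
4. Report exp(a + b × liver signal). Reserve the ratio for TR 1200 ms, where it fits slightly better.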